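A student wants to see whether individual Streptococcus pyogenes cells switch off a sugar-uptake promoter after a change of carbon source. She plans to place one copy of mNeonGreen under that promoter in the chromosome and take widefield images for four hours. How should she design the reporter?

The telling detail is single-copy expression in S. pyogenes, which leaves little brightness to spare.

**Why not use the customary ssrA degradation tag, ASV?** It makes these cells almost invisible, although untagged protein lingers too long.

**What should she attach?** She should use the species' own ssrA tag with the LDD ending. Often considered non-degradable, it keeps cells visible while losing about half its signal within three hours.

**What must she check?** Evidence covers one strain and promoter, so she should confirm visibility against promoterless cells, then block translation and measure decay.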